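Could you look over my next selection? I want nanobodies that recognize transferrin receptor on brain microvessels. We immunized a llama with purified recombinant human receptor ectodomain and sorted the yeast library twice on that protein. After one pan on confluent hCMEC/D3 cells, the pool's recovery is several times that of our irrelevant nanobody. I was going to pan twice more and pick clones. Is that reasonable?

Yes, go ahead. Recovery on a monolayer can mislead when a library was raised or sorted on tissue-derived membranes. Those preparations can carry extracellular matrix, enriching clones that later stick to matrix deposited in culture, and such pools need subtraction on decellularized matrix in each round. Your immunization and sorts used purified ectodomain, so that source of matrix binders is absent. The irrelevant nanobody is a suitable baseline.

Block the monolayers for 30 minutes in PBS with 1% BSA, and keep the binding and washing steps at 4°C. Add enough induced yeast to represent your diversity ten times over, and rock gently for two hours. Wash three times, scrape into SD-CAA, plate dilutions, and grow up the remainder. Run the control in parallel, dividing output by input for each.

If the pool stays clearly ahead, pick clones as planned. Then confirm that the soluble nanobodies bind the ectodomain, live cells and vessels in brain sections. Reduced cell staining after receptor knockdown would support the intended specificity.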